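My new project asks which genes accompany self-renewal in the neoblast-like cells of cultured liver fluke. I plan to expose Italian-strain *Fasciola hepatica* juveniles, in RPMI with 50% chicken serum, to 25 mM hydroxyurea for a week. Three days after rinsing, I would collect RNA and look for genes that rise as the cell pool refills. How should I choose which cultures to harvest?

Most people would pick the cultures that are growing again. But these worms enlarge by day three while EdU-labelled nuclei remain scarce, so size cannot tell me the pool is refilling. I need a 24-hour EdU pulse and *nanos* and *ago-2* measurements, with age-matched untreated controls. I may require genes to rebound only if labelling and both markers return. Without that evidence, I will compare worms grown with and without 50% chicken serum, then confirm serum-raised candidates in situ against a 24-hour pulse.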